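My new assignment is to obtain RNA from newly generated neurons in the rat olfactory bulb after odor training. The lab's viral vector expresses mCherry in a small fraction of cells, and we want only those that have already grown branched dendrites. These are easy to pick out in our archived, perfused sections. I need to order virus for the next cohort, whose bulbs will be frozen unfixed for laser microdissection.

The image at a capture microscope comes from cells whose membranes have been frozen and thawed, and free mCherry apparently drains away during air-drying. Reordering our vector would leave me searching dark sections. I will order ChR2-YFP, without an intervening 2A or IRES, since that transmembrane fusion keeps dendrites visible through drying, alcohols and xylene. Rat bulb is untested, so one sparsely labeled, unfixed bulb goes through the whole procedure first. For somata only, I would pilot our present label before replacing it, embedding fresh and dehydrating still-frozen sections rapidly.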